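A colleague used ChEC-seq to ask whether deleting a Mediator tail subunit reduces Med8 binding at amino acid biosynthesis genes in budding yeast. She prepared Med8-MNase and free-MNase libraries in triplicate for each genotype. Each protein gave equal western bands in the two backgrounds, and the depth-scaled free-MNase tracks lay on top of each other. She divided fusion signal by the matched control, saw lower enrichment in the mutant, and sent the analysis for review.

Dividing by matched free MNase is standard, but it misleads when a mutation changes the control's expression or cleavage, because a shifting denominator imitates altered binding. That would call for dividing upstream signal by transcription end site signal within each library.

Here, protein levels match and the control tracks coincide, so the denominator is stable and her analysis is appropriate. She should keep log2(fusion/free MNase), subtract the wild-type values from the mutant values, and test across her chosen gene set. A consistent decrease can be reported as reduced Med8 enrichment.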